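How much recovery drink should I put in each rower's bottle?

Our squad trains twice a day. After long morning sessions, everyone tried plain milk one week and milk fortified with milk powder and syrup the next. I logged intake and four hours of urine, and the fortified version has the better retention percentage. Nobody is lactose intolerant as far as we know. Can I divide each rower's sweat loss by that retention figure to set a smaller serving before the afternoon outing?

Best answer: Don't shrink the servings yet, because your percentages are upper bounds. After hard rowing, even regular milk drinkers may fail to absorb a heavy sugar load, which then carries water out in stool. Your calculation credits that water to the rower, so you could send people out underhydrated.

Repeat both drinks, weighing rowers before and after each bowel movement, bladder emptied first. Enter zero if they don't go. Monitor for at least four hours and ask about diarrhoea afterwards. Then work out:

Water kept = water consumed − urine − (stool mass × water fraction) − sweat and breathing losses during recovery.

Water consumed is drink mass minus solids, plus any other water taken. Try fractions of 0.75 and 0.90, and compare each rower's two sessions. If the better drink switches, you have no clear winner. Base servings on these individual balances.

Meanwhile, ask who had loose stools. Every 100 ml of urine saved is erased by about 110–135 g of extra stool. There is too little evidence for a standard deduction, and the fortified milk may yet prove fine.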